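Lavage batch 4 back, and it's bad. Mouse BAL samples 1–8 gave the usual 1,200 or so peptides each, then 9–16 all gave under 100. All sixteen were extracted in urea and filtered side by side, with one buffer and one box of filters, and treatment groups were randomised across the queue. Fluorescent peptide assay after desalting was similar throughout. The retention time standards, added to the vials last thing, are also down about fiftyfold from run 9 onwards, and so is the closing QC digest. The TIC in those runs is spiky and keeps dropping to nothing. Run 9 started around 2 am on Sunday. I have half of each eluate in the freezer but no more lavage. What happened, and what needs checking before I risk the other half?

Most likely the electrospray failed at run 9, from a fouled or partly blocked emitter. The standards and QC fell too, which clears your extraction, so the frozen halves should be fine.

Check the pressure and spray current logs around 2 am. Normal pressure with erratic current suggests the emitter or voltage contact, so replace the emitter and check the connection. Raised pressure suggests a blockage. Low or oscillating pressure suggests a leak or air, so check solvent levels, purge and leak test. If spray is steady but signal stays low, check autosampler pickup, then clean the inlet.

Thaw nothing until three QC injections look normal. Reinject any leftovers from 9–16 first, alongside a couple from 1–8 for comparison. Then spin the reserves and run them in daytime, with QCs between.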